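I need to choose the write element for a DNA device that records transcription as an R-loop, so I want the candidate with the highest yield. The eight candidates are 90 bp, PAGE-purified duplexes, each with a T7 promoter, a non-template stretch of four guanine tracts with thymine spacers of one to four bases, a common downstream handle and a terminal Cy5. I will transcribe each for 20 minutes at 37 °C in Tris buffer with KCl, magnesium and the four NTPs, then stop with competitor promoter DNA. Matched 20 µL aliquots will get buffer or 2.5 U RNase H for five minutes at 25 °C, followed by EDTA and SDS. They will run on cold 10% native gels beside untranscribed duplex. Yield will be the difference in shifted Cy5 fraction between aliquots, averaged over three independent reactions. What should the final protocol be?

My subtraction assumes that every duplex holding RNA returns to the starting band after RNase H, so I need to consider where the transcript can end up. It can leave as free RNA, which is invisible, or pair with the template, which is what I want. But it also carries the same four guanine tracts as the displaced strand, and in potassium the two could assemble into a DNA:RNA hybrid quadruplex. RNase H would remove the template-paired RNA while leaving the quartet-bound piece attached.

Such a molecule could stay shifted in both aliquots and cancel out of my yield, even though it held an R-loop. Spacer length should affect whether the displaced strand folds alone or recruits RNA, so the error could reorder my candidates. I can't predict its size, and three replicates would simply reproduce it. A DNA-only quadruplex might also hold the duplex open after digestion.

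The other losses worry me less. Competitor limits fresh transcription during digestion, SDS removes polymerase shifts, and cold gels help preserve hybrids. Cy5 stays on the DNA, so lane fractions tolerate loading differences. Enzyme units, however, are defined on a simple hybrid, so I should ask whether they guarantee anything for a folded substrate at 25 °C. Theory leaves that open, and what answer there is comes from a small amount of experimental evidence. Of the two R-loop bands these sequences tend to form, the faster often survives brief digestion in part, particularly when spacers are short. Penalizing resistant product could therefore eliminate my best writer. This varies among laboratories and enzymes, so I'll check whether my residual bands fade over longer incubations at 25 and 37 °C.

The final protocol keeps my transcription and gel conditions and drops the subtraction. I'll verify the bands in one additional reaction per candidate containing a little fluorescently labelled UTP, looking for RNA that travels with the shifted DNA. Then I'll add the Cy5 in both verified bands of each undigested lane, divide by the lane total, and pick the candidate with the largest average across three reactions.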